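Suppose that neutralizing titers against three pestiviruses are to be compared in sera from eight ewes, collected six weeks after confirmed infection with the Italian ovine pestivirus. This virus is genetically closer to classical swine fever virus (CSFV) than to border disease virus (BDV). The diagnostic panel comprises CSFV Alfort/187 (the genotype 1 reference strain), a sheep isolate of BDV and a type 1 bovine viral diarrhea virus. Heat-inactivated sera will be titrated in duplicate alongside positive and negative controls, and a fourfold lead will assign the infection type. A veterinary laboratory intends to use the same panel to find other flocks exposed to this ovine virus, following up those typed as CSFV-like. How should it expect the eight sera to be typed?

Each titer will record the serum dilution that stops one particular virus from infecting cells. That depends mostly on antibodies binding the envelope protein E2, so a CSFV-like result requires the ewes' antibodies to recognize Alfort/187 at least four times better than either ruminant virus.

Timing seems unlikely to interfere, since pestivirus neutralizing antibodies are normally well developed by six weeks. Titration noise is about one twofold step, which could blur a borderline result, but duplicates should preserve a large lead. The bovine virus is distant enough that I doubt it will come first.

What I am less sure of is whether a large lead exists at all. Genetic closeness is averaged over many positions, most of them irrelevant to neutralization, whereas a few exposed E2 residues can change a titer severalfold. Those surfaces vary within CSFV, and sera raised against one genotype can neutralize another much less well. The ovine virus could therefore share important epitopes with genotype 2 strains, for example, while matching this genotype 1 strain poorly. Nothing given shows that Alfort/187 carries the shared features. A positive control would confirm that the assay works without answering that question.

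If Alfort/187 is a poor match, all three titers measure partial cross-reaction. An eightfold advantage over BDV with a well-matched CSFV strain would shrink to twofold if Alfort/187 were neutralized four times less well, and the serum would go untyped. Since all eight ewes met the same virus, they would tend to miss the threshold together, as would exposed flocks.

The laboratory should not expect dependable CSFV-like typing. My forecast, held with moderate confidence, is that most sera will be indeterminate, with low Alfort/187 titers and possibly some BDV calls, so the follow-up rule risks missing the flocks it seeks. Before screening, I would add the ovine virus itself to the panel and use these eight known sera to check that a lead against it identifies exposure.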